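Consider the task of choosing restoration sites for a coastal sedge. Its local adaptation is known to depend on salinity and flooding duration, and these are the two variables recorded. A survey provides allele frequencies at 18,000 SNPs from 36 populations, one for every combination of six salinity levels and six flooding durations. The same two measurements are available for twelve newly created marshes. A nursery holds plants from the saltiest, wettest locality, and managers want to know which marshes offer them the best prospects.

The geometric genomic offset answers this question by weighting environmental differences according to their effects on allele frequencies. Those effects are ordinarily estimated together in one latent factor mixed model, which also accounts for population structure.

Before fitting, consider whether the design can distinguish the predictors. When a few dozen populations are described by several correlated variables, a joint model allocates effects imprecisely. Fitting each variable separately and stacking the coefficients can then rank sites better, despite counting shared effects repeatedly.

In the sedge survey, however, every salinity level occurs with every flooding duration. The two predictors are uncorrelated, and no redundant proxies accompany them. There is no shared effect to divide, so the ordinary joint fit is appropriate.

1. Standardize both variables across the 36 populations to form X. Transform the new marshes using the same means and standard deviations.
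2. Build the frequency matrix Y from all L SNPs that meet quality and frequency criteria. There is no need to select outliers first.
3. Choose the number of latent factors, K, by inspecting a principal component analysis of Y.
4. Fit both variables at once using `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B` in the R package LEA. The result has L rows and two columns.
5. Subtract the source's scaled environment from that of each marsh to obtain d, and evaluate dᵀBᵀBd/L.
6. Sort the marshes from the smallest offset to the largest. Those at the top have the best predicted match.

Assess stability by repeating the calculation with each population withheld, and compare the order with that given by squared Euclidean environmental distance. Marshes whose positions change substantially should be reported as uncertain. An offset is not an establishment probability, because success also depends on matters such as founder number and inbreeding. A large planting may persist at most sites while still growing faster at the better matched ones.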